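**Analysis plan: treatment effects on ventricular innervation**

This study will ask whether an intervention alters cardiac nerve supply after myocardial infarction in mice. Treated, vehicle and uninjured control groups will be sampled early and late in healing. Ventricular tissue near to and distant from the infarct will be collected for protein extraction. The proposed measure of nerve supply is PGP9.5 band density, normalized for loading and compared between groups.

**Interpretation of the blot.** Band density will not serve as the primary endpoint. Cardiomyocytes produce approximately three quarters of the PGP9.5 (UCHL1) in normal mouse myocardium and most of the additional protein found one and four weeks after infarction. With nerves contributing no more than about 30%, a 50% loss of their protein would reduce the band by 15% or less. If treatment also alters myocyte expression, it could create or cancel a difference of that size. Normalizing for loading does not separate the sources.

**Tissue allocation.** A slice of every heart will be preserved for histology before extraction. Regions will be defined in advance and compared with the same locations in uninjured animals. Distant muscle will not be treated as an internal control, because its PGP9.5 is also raised at one week.

**Source of the signal.** Several sections per group, including the uninjured group, will be labeled for PGP9.5 and troponin T. They will be imaged with an isotype control under identical settings. Myocyte labeling above background will establish a muscle contribution, but undetectable labeling will not exclude one, given the mass of muscle present. Cell-specific knockout tissue, if obtainable, will be used to approximate that contribution.

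**Innervation.** Our initial approach will be to label sympathetic fibers for tyrosine hydroxylase and cholinergic fibers for vesicular acetylcholine transporter. Fiber area outside myocytes will be divided by myocardial area and averaged to give one value per marker, region and animal. Whole-field intensity will not be used, as it merges cell types.

**Missing sections.** Where only extract is available, we will attempt tyrosine hydroxylase blots relative to total protein, reported as sympathetic marker abundance.

**Decision rule.** PGP9.5 blots will be presented as total myocardial UCHL1 unless shown to track nerves in these samples. We will conclude that treatment changes innervation only if fiber density differs between treated and vehicle groups.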